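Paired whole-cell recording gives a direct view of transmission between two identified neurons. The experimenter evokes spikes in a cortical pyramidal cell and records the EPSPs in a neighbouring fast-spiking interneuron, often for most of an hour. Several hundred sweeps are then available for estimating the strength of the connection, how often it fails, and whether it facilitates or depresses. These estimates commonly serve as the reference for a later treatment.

Averaging all the sweeps assumes that recording leaves the synapse unchanged, which even a chelator-free internal does not guarantee. In rat layer 5A, dialysis of the pyramidal cell appears to raise release probability. EPSPs grow almost twofold over 20–30 minutes while failures and the paired-pulse ratio decline. An early baseline can thus hide inhibition, and a late measurement can miss facilitation.

Begin by writing down when each cell was opened. Time spent holding a pyramidal cell while searching for its partner counts as dialysis.

Next, record without treatment for about 50 minutes, delivering spike pairs every 7–10 seconds. Repeat this for every age and connection type. Layer 2/3 inputs to fast-spiking cells remain steady under identical conditions, so neither a time course nor a mechanism should be borrowed from a related synapse.

Find the plateau by normalising five-sweep averages to the last ten minutes. Within pairs, compare early and late failure fractions and the ratio of mean EPSP2 to mean EPSP1. Growth with a decrease in both suggests greater release. Look especially at initially unreliable pairs, which have failures to lose.

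The decisive step is to replace one partner at a time, since postsynaptic changes can also shift these indicators. Hold an interneuron for at least 45 minutes, then patch a fresh connected pyramidal cell. Separately, hold the pyramidal cell and replace the interneuron. The replacement that restarts the drift identifies its likely source. In layer 5A this appears to be the pyramidal cell, though the evidence is sparse and the factor involved is unknown.

Schedule experiments from that cell's break-in. In layer 5A, allow 30 minutes, then confirm a flat baseline over 50–100 sweeps. Reject recordings if access resistance shifts by more than 15%.

Finally, compare groups at matched times and report early and plateau windows separately. The early one probably lies nearer the intact state. Remeasure the time course unless you use rat somatosensory slices at room temperature with a gluconate internal.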